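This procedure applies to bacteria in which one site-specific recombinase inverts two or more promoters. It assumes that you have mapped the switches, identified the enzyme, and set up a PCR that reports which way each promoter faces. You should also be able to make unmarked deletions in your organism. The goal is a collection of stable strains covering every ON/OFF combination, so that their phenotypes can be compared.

Make one recombinase deletant, restore switching temporarily, and then stop it again. Picking more deletants mostly returns the culture's dominant combination.

1. Supply the gene on a replicating plasmid, because this can lift the wild-type bias.
2. Select until PCR shows ample ON and OFF forms of each promoter. Do check, as the effect is documented for only one enzyme.
3. Grow without antibiotic and pick sensitive colonies, since plasmid loss fixes each cell's state.
4. Genotype these to collect every combination, and confirm that the gene is absent so that none can switch back.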